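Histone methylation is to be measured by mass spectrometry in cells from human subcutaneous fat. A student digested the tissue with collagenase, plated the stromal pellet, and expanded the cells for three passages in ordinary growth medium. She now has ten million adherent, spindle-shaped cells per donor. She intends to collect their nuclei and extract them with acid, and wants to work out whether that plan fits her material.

A hasty answer would treat these as adipocytes because they came from fat, and would drop a useful purification step.

The right choice follows from what the cell contains. An extract holds the histones that survive handling, plus whatever other acid-soluble proteins accompany them. Collecting nuclei reduces the second quantity at some cost to the first. In mature white adipocytes, which are over 95% fat, there is little cytoplasm to remove and nuclear recovery can be poor. Limited samples of those cells are better homogenized whole in 0.33 M sulfuric acid, with the oil removed later.

Her cells, however, came from the stromal pellet and were never induced to differentiate. They have substantial cytoplasm and no large fat droplet, so their nuclei should pellet readily and are worth separating.

She should proceed as planned. Lyse the cells in cold hypotonic buffer with protease and deacetylase inhibitors, pellet and wash the nuclei, and rotate them in the customary 0.2 M sulfuric acid for about two hours at 4°C. Spin out the debris, precipitate the supernatant with trichloroacetic acid, and wash the precipitate with cold acetone.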